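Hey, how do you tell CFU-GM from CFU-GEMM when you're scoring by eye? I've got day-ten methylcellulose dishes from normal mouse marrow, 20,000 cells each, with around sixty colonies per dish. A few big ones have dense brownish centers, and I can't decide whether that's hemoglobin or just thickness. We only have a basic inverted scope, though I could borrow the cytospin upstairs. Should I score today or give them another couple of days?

Do a provisional count today, mark the doubtful colonies, and score finally on day 12, when hemoglobin is clearer. Finish sooner if colonies are merging or the medium is yellowing. Check that your medium contains EPO, since you can't reliably score GEMM without it.

- CFU-GM have grayish or brown dense centers, with distinct individual cells spreading outward.
- CFU-GEMM are usually very large, with tight reddish clusters of tiny erythroid cells among myeloid cells, often with large megakaryocytes. Expect only a few per dish.

Use brightfield with the diaphragm open and color filters out. Hemoglobin stays rusty even in thin areas, whereas brown confined to the core is usually thickness. After the final count, pick any remaining puzzles for cytospin and May-Grünwald-Giemsa staining, looking for erythroblasts alongside myeloid cells.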